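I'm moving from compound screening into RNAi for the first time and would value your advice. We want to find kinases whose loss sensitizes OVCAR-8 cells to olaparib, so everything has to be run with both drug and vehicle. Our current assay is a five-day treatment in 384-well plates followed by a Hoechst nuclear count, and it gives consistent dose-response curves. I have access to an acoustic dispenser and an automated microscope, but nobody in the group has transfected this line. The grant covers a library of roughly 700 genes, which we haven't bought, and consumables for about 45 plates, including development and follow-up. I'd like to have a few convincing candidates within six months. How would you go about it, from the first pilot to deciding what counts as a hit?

I'd screen one pool per kinase and save plates for confirmation. Choose complex pools such as siPOOLs if affordable, because seed off-targets on RAD51 readily mimic sensitization. Chemically modified four-siRNA pools are the alternative, and can rank genes as reproducibly as averaging the four separately, in a quarter of the wells. That varies between labs, so before buying those, use spare plates to check both formats against another vendor's siRNAs on a subset.

1. Establish reverse transfection before buying (four plates). Dispense siRNA acoustically (3 nM for complex pools, otherwise 10 nM total), testing 0.03 to 0.12 µL RNAiMAX and 200 to 600 cells per well. Aim for over 80% PLK1 killing, with healthy controls still subconfluent at the end. If delivery fails, try another lipid.

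2. Titrate olaparib on transfected cells (four plates), dosing from 48 hours for five days. Pick about the IC20. OVCAR-8 has BRCA1 promoter methylation, so confirm that BRCA2 knockdown still sensitizes, and change lines if it doesn't.

3. Screen three library plates in both arms, with two independent transfections (12 plates). Add a third only if the drug-to-vehicle ratios agree poorly, since repeats reduce noise but reproduce off-targets. Avoid edges and scatter controls throughout.

4. Normalize each plate to its non-targeting wells and rank mean log drug-to-vehicle ratios. Call hits at a mean robust z below -2 with both replicates showing sensitization, setting aside genes that halve vehicle counts.

5. Retest 30 to 50 genes with three or four new siRNAs in separate wells, then run dose responses on the best (18 plates, leaving seven spare).

A convincing candidate shifts the IC50 at least twofold with two reagents and survives rescue or CRISPR confirmation. Reserve the last three months for validation.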